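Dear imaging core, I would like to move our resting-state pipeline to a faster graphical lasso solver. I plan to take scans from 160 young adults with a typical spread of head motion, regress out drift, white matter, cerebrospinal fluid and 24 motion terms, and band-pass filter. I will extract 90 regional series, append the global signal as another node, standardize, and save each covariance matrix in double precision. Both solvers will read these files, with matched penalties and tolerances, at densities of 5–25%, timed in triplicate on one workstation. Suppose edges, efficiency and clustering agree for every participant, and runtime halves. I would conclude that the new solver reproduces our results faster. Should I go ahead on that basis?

My attention goes first to the global signal node. It will be close to a weighted average of the 90 regional series, and band-pass filtering and nuisance regression further reduce the independent information. The covariance matrices could therefore be poorly conditioned. However, with a positive penalty and standardized variables, the graphical lasso still has a unique solution. Poor conditioning might slow a solver or make it stop in the wrong place, but your comparison would reveal that as a longer runtime or mismatched edges.

That node also changes the meaning of the edges, since conditioning on an approximate sum can induce negative partial correlations. Residual motion can distort them too. These would matter for a claim about brain organization, but both solvers read the same double-precision files, so they face exactly the same mathematical problem, artefacts included.

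Could the matched settings conceal a difference? Packages can define tolerance differently or disagree about penalizing the diagonal, so a solver might appear faster simply because it stops earlier. Yet you require edges, efficiency and clustering to agree for every participant across your density range. If an earlier stop leaves all of those unchanged, the saving is real for your purposes. Agreement on summary measures alone could hide different graphs, but checking the edges closes that gap.

The timing also looks fair, because the inputs and workstation are shared and a twofold gain should stand well clear of ordinary variation between runs. A cohort with typical motion provides a realistic workload.

I would go ahead as planned. If the results come out as you describe, I am quite confident that the new solver reproduces your results faster for this pipeline at densities of 5–25%, and I see little risk in switching on that basis.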